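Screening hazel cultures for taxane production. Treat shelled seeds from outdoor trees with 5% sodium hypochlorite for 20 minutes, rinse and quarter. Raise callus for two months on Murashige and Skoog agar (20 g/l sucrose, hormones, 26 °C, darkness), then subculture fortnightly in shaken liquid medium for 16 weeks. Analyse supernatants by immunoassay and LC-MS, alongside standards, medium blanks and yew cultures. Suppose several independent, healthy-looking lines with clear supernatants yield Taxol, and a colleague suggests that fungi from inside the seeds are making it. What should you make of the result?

Let's begin with what bleach can do. Surface sterilisation relies on the inside of the tissue being clean, and seeds from outdoor trees need not be. A fungus within the kernel could survive, so our colleague has a reasonable starting point.

Now we follow that fungus forward. We quarter the seed, exposing its interior, and put it on sugar-rich agar at 26 °C for two months. Then we shake the tissue in rich liquid through about eight passages, with no antifungal listed. These are excellent conditions for fungi, and we would expect mycelium, pellets, cloudiness or dying callus. To explain our result, a fungus would have to multiply enough to keep pace with subculture and make detectable Taxol, yet remain invisible for nearly six months in several independent lines. A cryptic resident is not strictly excluded, but that is a demanding combination.

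Could we instead be seeing something other than fresh production? Any Taxol brought in with the seed would be diluted by callus growth and then eight transfers. Even at a modest threefold dilution each, those transfers alone give several thousandfold. The immunoassay might cross-react with hazel compounds absent from yew, but matching retention time and mass spectrum to standards addresses identity, while clean medium blanks run among the samples would argue against carryover from the standards or yew extracts.

So we should read this as good evidence that the hazel cells themselves make Taxol, with hidden fungi an unlikely explanation. If we want to answer the colleague directly, we can plate homogenised cells on fungal medium and run fungus-specific PCR on the producing lines. We should expect both to be negative, and we can continue the screen in the meantime.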